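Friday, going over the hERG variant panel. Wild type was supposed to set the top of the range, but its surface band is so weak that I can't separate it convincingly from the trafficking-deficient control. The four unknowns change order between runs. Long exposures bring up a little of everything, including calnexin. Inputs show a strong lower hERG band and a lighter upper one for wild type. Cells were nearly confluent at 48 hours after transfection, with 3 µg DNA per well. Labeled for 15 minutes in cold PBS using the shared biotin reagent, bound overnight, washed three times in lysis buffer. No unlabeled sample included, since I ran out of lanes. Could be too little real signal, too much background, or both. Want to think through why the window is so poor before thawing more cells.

My best bet is weak labeling, with long exposures bringing up background. The shared reagent may have hydrolyzed, and 15 minutes is short. Next, 3 µg DNA may be overloading the ER, and overnight binding with mild washes could carry that immature hERG along. Calnexin suggests sticking or leaky cells.

Before thawing, I'll reprobe for transferrin receptor. A weak band implicates labeling or capture, while a strong one points to little surface hERG.

Then I'll pilot wild type and the deficient control, with and without biotin: 1 µg DNA, subconfluent cells, fresh reagent at 1 mg/mL for 30 minutes, two hours' binding and an added 500 mM salt wash. Calnexin without biotin means sticking, and only with biotin means leakage.

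If the window stays poor, I'll rank variants by mature over total hERG in the inputs.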